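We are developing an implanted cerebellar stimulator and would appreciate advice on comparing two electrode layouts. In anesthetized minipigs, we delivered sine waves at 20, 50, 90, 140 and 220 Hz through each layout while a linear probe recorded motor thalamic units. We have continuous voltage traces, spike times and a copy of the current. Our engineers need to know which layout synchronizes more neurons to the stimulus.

Most people would start by counting units that pass a Rayleigh test. Here that could select the wrong layout. An electrode reaching both walls of cerebellar folds may recruit cells on opposite half-cycles, producing two thalamic firing peaks. The test sums phase vectors, so equal peaks cancel, and even a 2:1 split leaves only a third of the vector length.

Instead, take the N phases θ for each unit, layout and frequency, and view their histogram. Calculate PLV1 = |mean(exp(iθ))| together with PLV2 = |mean(exp(2iθ))|, in which opposite phases coincide. Count the unit when max(PLV1, PLV2) exceeds the cautious threshold 4.2/√N. Among those units, mark as bimodal any with PLV2 greater than PLV1.

Compare layouts on those counts, showing both scores and the bimodal share across frequency. In rats, paired peaks are commonest near the best frequencies, but pigs may differ, so examine all five.

Before choosing, see whether the winner survives other thresholds. Each layout also has its own artifact, which could counterfeit two peaks. Subtract a moving cycle-averaged template and confirm that spike shapes hold steady throughout the cycle.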